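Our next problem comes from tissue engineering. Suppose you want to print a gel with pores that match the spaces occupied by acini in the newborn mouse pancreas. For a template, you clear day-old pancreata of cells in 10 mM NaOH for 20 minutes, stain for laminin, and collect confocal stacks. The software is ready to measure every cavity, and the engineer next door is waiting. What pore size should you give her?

Measure those stacks and you will probably print pores that are too small. Newborn matrix collapses as its cells leave, even in brief, dilute alkali, yet it still stains for laminin. Make new templates, stabilizing them while the cells provide support. Before any solvent or lysis, agitate fresh, intact pancreas for 5 minutes at room temperature in the crosslinker EDC, freshly dissolved at 5 mM in 0.1 M MES, pH 4.7. Rinse, then decellularize. The cells still come out, while lobules and basement membranes survive. That evidence is qualitative, so check your dimensions against native tissue.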